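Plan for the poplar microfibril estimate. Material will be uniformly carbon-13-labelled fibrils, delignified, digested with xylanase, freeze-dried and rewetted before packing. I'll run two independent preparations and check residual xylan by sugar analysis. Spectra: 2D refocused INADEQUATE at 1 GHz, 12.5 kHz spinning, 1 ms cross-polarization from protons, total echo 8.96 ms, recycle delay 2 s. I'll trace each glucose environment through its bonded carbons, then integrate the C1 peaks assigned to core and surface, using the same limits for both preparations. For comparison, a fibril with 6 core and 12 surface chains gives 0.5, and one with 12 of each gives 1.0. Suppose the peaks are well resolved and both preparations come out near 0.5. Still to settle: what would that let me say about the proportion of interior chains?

What I am integrating is carbon that receives polarization from protons, forms double-quantum coherence with its bonded neighbour and survives the echoes. So I need to ask whether core and surface C1 are weighted alike. Both have one attached proton and essentially the same coupling to C2, and both sit in chains held within a solid fibril. A 1 ms contact should polarize them similarly, and proton spin diffusion across a few nanometres should even out recovery during the 2 s delay.

The echo offers more room for bias. For a true ratio of 1.0 to read as 0.5, the core would have to be detected half as efficiently, requiring an extra decay rate of about 77 per second over 8.96 ms. Illustrative lifetimes of 15 and 20 ms would produce only about a 15% difference. Hydrated surface chains are also, if anything, the ones likely to lose more signal, which would raise the ratio. A twofold penalty on the core seems unlikely.

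Could something else swell the surface peak? Xylan C1 lies near cellulose C1, but it would have to supply half the apparent surface signal to turn 1.0 into 0.5. Digestion, sugar analysis and tracing the bonded carbons make that implausible.

I also have to remember that chemical shifts report conformation and packing, so location is an assignment. Drying could create contacts that make some surface chains look more interior, but this would again raise the ratio. If there were no ordered interior, I would hardly expect a distinct, reproducible set of core-like glucose environments accounting for a third of the signal.

I would conclude that roughly one third of the chains in these prepared fibrils are interior, given those assignments. A 20% weighting error would move that only to about 29 to 38%. The result supports the 6-core, 12-surface model over 12 of each, although the ratio alone does not uniquely establish 18 chains.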